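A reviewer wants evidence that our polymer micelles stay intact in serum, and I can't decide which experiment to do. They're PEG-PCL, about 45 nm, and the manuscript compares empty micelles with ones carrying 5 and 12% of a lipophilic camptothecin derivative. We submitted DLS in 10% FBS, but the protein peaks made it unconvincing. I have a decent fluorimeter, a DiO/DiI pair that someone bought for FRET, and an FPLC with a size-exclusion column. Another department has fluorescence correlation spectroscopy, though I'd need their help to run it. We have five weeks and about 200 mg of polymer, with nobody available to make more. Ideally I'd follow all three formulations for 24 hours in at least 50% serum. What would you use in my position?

I'd use FRET, which can follow all three formulations in 50% serum for 24 hours with perhaps 30 mg of polymer.

Co-load about 0.5% w/w of each dye, incubate at 37 °C at a realistic post-injection concentration, excite at 484 nm and follow the 565/501 nm emission ratio. Include micelles in buffer, solvent-disrupted micelles, a mixture of singly labelled micelles, and dye-free formulations in serum for background. A drug sharing the core might dim one dye and skew the ratio, even without spectral overlap, so compare singly labelled micelles with and without drug, and judge each formulation against its own controls.

Falling FRET can also mean dye leaving intact micelles, so add size exclusion at 0, 4 and 24 hours. Read the camptothecin's own fluorescence in the fractions to test drug retention, running free drug and dyes in serum too, since lipoproteins can co-elute.

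I'd only pursue correlation spectroscopy if those methods disagree, as it is most convincing with covalently labelled polymer.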